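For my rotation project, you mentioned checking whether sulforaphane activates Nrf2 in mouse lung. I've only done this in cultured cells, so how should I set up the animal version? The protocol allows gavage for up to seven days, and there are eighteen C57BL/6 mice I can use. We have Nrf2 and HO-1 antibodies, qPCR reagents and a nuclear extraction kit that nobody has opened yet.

I'd run three groups of six, matched for age and sex: vehicle, 5 mg/kg and 25 mg/kg sulforaphane, gavaged daily for five days. Prepare it fresh in corn oil at about 100 µL per mouse, mix treatments across cages, and weigh daily. If timing interests you more than dose, give both treated groups 25 mg/kg and harvest one 24 hours after the last dose.

Otherwise, collect about four hours after the final gavage, staggering doses to keep that interval constant. Perfuse through the right ventricle with cold PBS until the lungs whiten. Use the fresh left lung for nuclear extraction, and snap freeze the right lobes separately for RNA and total protein. Save liver too, since a response there shows that dosing worked if lung is negative.

Make qPCR for Nqo1, Gclc, Gclm and Hmox1 your primary readout, supported by HO-1 and nuclear Nrf2 blots. Expect smaller changes than in culture, perhaps around twofold. Check the fractions with lamin B1 and tubulin.

Before dosing, try the kit on spare lung and test the Nrf2 antibody against your sulforaphane-treated cells. Nrf2 runs at about 95 to 110 kDa, well above its predicted size, so it's easy to follow the wrong band.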